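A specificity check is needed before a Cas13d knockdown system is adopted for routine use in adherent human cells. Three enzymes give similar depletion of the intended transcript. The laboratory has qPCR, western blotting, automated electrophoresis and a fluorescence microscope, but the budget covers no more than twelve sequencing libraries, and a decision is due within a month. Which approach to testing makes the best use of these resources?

Screen all three enzymes for loss of an untargeted fluorescent reporter, then spend the twelve libraries on the best two. The main risk is collateral cleavage, which depends on target abundance, so test in the intended cells against a transcript as abundant as any you expect to study.

1. In week one, transfect each enzyme with two targeting guides and a non-targeting guide, alongside a vector-only control. Include the reporter, such as mCherry, and adjust doses to give similar knockdown. Image three independent replicates at fixed exposure at 48 hours and freeze RNA from all of them, adding spike-ins in proportion to cell number.
2. In week two, divide each enzyme's background-subtracted reporter signal with targeting guides by that with its own non-targeting guide, and favour ratios nearest one. The reporter is less certain with endogenous targets, so also compare cell counts and use qPCR to measure several unrelated mRNAs against the spike-in or mitochondrial transcripts, since housekeeping genes can fall too. Confirm target protein depletion by western blot, but do not rank on loss of Cas13d itself, which tracks damage poorly. Do not rank or reject different orthologs on extra rRNA peaks, because one can spare rRNA while disrupting many mRNAs and a cleaner one can fragment it.
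3. By the end of that week, submit the best two enzymes, each with one targeting and one non-targeting guide in triplicate. About 20 to 30 million reads per poly(A) library is sufficient. Book the run in advance, because turnaround is the main threat to the deadline.
4. In week four, compare the number and size of expression changes for each enzyme against its own control, and look for global mRNA loss relative to spike-ins. Test the top hits by qPCR with the second guide. Changes unique to one guide suggest off-target binding, while shared changes suggest collateral activity or real target biology, which an siRNA comparison can help separate.

Adopt the enzyme that disturbs the cells least at matched knockdown. If the initial screen gives a clear winner, sequence that enzyme alone with two targeting guides, non-targeting and vector-only controls in triplicate. Sequencing all three in duplicate is worthwhile only if the screen cannot separate them, as it will miss subtler effects.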